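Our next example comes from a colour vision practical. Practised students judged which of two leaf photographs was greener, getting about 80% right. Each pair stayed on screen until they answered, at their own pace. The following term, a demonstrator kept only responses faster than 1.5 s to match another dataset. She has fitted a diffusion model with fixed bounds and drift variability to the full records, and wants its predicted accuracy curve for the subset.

Simulate her model and simply discard responses beyond 1.5 s. If the curve flattens above chance, leave it that way.

When people learn that a trial will expire, even harmlessly, they can settle for ever less evidence, so they rarely miss and their final answers sink toward chance. Laboratories disagree about how general that is. But these photographs waited for the students, and a cutoff chosen next term cannot have hurried anyone. Truncation is exactly what happened to these data. Check the prediction as you normally would, by laying it over the observed curve.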